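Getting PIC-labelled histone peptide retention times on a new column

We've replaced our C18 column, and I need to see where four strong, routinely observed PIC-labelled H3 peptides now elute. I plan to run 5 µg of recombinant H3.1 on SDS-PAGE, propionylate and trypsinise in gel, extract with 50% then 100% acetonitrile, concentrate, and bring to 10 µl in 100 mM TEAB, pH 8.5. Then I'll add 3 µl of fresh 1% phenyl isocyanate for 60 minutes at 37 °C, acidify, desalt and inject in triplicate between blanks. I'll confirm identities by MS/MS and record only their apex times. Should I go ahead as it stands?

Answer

Start with whether there is enough reagent. Your 5 µg of H3.1 is about 0.33 nmol, giving roughly 5 nmol of peptide N-termini once cleavage is restricted to arginine. Three microlitres of 1% PIC is around 275 nmol, a fiftyfold excess. Water will consume some, but amines react much faster, and your micromole of TEAB should hold the pH, particularly as the extraction adds no acid.

Competing amines from the gel are the next candidate. Tris and glycine start out far more abundant than the peptides, but they diffuse away during destaining and the washes around propionylation. If you use ammonium bicarbonate in those steps, much of it leaves during concentration. Any remainder could lower the labelling yield, which would matter for quantification. Here you start with over 300 pmol and need around a picomole or less per nanoflow injection, so even ten percent recovery with half labelled leaves plenty. Incomplete labelling shrinks the correct peak without moving it.

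Then there is whether recombinant protein gives you the same molecules you normally follow. It lacks the native methyl and acetyl marks, so it supplies the unmodified H3.1 forms, which I take to be your four given that you chose it. After derivatisation, these are chemically identical to their cellular counterparts. Underpropionylated species and side products differ in mass or fragments, so your MS/MS will keep you from timing the wrong peak.

Finally, a fresh C18 column can adsorb some material and drift slightly over its first runs, and a single-protein digest is a lighter matrix than a histone extract. Both effects should be small beside a normal retention window at your usual loading and gradient. The triplicates will already reveal any settling, and the blanks will show carryover.

Yes, go ahead as written. I would be surprised if four peptides that you routinely see strongly failed to give clear, reproducible apex times from this preparation.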